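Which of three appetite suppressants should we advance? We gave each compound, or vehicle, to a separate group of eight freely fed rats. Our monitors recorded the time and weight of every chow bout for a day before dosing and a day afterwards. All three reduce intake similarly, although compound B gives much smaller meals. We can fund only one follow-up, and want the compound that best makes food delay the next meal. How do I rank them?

Best answer: Rank them by how the interval depends on gut fullness. Interval divided by meal size could hand B an undeserved win. Rats often eat before they are empty, and 1 g eaten on top of 2 g leaves the same load as 3 g eaten from empty, yet triples that score for an identical wait. Dividing also counts baseline waiting as an effect of the meal.

1. Reconstruct each rat's fullness, beginning at zero after a long pause in the predose record. For each bout, calculate start = max(0, √previous end − k × gap/2)² and end = start + grams. Here, gap is the time since eating stopped. This follows the emptying law dx/dt = −k√x.
2. Use one k for all four groups. If x₀ grams clear in time T, k = 2√x₀/T. Lacking such data, pick the value that best predicts held-out vehicle intervals.
3. Group bouts into meals by one rule, and pair every complete postdose interval with fullness at its start. Separate light from dark, but carry fullness across the transition.
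4. Fit `interval ~ fullness * compound + (1 | rat)`, adding random slopes if estimable. Pooling matters because each rat may contribute only a handful of meals.
5. Compare each slope with vehicle's, and compare predicted intervals at matched fullness, with confidence intervals. A steeper slope means more delay per gram, which is your criterion. A higher intercept alone means longer waiting regardless of load.
6. Check the lines against moving averages, and compare prediction errors with the ratio's. Expect wide scatter and weaker dependence in darkness. Light-phase control intervals should roughly follow 2√x/k. See whether the ranking survives at 0.5k and 1.5k.
7. Run a logistic regression of whether each bout ends the meal on fullness and compound. B might end meals earlier while barely affecting intervals.

Measure gastric emptying for your leading candidate, because persistent slowing can mimic heightened sensitivity to fullness.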